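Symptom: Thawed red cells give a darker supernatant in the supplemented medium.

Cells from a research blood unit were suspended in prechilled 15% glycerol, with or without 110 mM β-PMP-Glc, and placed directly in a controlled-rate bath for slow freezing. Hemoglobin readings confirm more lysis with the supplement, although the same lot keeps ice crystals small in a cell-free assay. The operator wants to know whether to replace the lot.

Likely cause: The cells had no warm preincubation. Omitting it, or performing it on ice, can depress integrity by 10–20 percentage points relative to unsupplemented medium even with good reagent. Activity against ice does not guarantee protection of cells.

Remedy: Keep the lot and the concentration. Prepare fresh suspensions at room temperature and let each stand for a timed 10 minutes before cooling. Expect about half the cells to remain intact, compared with roughly a third in glycerol alone. Avoid prolonged standing, as the advantage shrinks by 30 minutes.

Do not respond by halving the supplement. A 55 mM dose can itself perform below the control. Correct the exposure first, and then titrate both ways.

Confirmation: Freeze supplemented and unsupplemented pairs after 0, 5, 10 and 30 minutes at 0°C and at room temperature. A benefit that appears with brief warmth, while the controls stay flat, points to handling.

Limits: The cause of injury is unknown and the supporting evidence is sparse. Repeat this check whenever the compound, volume or cooling rate changes.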